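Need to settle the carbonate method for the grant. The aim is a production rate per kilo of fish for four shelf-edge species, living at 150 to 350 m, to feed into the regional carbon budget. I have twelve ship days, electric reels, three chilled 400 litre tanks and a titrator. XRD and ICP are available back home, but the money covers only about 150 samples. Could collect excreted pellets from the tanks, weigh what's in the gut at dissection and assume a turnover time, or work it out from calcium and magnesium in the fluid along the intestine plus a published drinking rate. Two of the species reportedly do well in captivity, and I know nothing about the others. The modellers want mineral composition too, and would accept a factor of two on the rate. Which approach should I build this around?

Build it around pellet collection, the only option that measures a rate and supplies the excreted mineral. Borrowed turnover times or drinking rates could each exceed your factor of two. The fluid method would also need tank-recovered fish, because reeling from depth probably pushes seawater into the gut, distorting calcium and magnesium gradients. Gut solids seem little affected.

- Start with the two hardy species, testing survival on days one and two, since barotrauma is the main risk.
- Aim for eight fish per species, separated above mesh at bottom temperature. Allow 48 hours for food to clear, then collect twice daily for two days.
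- Rinse pellets briefly, dry promptly and titrate for rates, noting that fasting probably lowers them. Allocate about 50 analyses to XRD and 70 to ICP, reserving 30.
- Titrate gut solids from freshly caught fish of all four species. For any that won't survive, apply turnover times calibrated in your tank fish, flagged as less certain.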